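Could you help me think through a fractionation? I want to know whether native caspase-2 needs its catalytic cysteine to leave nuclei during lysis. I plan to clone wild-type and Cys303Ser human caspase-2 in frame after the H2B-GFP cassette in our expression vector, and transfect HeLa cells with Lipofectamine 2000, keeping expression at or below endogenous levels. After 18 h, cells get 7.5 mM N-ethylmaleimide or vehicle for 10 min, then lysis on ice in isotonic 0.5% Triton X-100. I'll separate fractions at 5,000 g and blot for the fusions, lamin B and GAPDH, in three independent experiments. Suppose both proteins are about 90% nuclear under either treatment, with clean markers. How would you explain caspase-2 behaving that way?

H2B-GFP marks nuclei because its histone portion assembles into nucleosomes, where most of it stays for hours. Isotonic Triton removes membranes and releases soluble nuclear proteins, but leaves core histones on DNA. Cloning in frame after that cassette gives you H2B-GFP-caspase-2, so both of your proteins are covalently attached to a chromatin anchor.

Could the bulk of GFP be holding them in? An extra 27 kDa might slow passage through intact pores, but it matters much less once detergent has stripped the envelope. The histone is the real problem, because it would hold almost any partner in the 5,000 g pellet, whatever the state of Cys303 and with or without N-ethylmaleimide. Low expression does not remove that tether, and clean lamin B and GAPDH blots only show that the fractions separated properly.

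I would therefore explain the 90% as H2B behaving normally. It would not tell you whether native caspase-2 needs its catalytic cysteine to leave, because even your vehicle-treated wild type is prevented from leaving.

Remake both constructs without H2B, either untagged in caspase-2 knockout cells or with a small C-terminal epitope. Confirm by imaging that both start out nuclear, and check that the wild type is released during lysis as the endogenous protein is in parental cells. Then compare Cys303Ser, with and without N-ethylmaleimide. Retention of the mutant while the wild type escapes would support a requirement for that cysteine.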